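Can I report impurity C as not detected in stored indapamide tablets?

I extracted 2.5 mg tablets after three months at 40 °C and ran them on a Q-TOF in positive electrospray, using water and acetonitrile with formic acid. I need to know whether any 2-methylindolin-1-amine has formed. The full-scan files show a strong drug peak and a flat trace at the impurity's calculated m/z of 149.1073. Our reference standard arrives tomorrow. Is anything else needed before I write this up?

Your target is a free N-aminoindoline, which oxidises easily. It can appear mainly as [M+H−2H]⁺, so a narrow window at 149.1073 may be empty even when the impurity is present.

Re-extract your files at 147.0917, which is [M+H]⁺ minus 2.01565. Start with ±0.003 Da and keep 149.1073 as a separate supporting trace, without requiring it near the detection limit.

Any hit needs a retention time match. Protonated 2-methylindol-1-amine, the oxidation product, has exactly the same formula as that lighter ion, so resolving power cannot help. Run both standards if possible. Coeluting traces of matching shape suggest oxidation after the column, while a separate peak suggests a distinct compound.

The evidence for preferring 147.0917 is thin, so inject your fresh standard in full scan at low collision energy. Keep whichever ion gives the best reproducible signal-to-noise ratio in spiked tablet extract, and check that its response and the ion ratio stay steady.

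If you still find nothing, look for further oxidation at 145.0760 and for the partner acid at 233.9633 in negative mode before excluding hydrolysis.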